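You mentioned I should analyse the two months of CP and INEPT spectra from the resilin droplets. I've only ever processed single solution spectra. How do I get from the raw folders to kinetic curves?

Process every spectrum identically, integrate fixed regions and plot the integrals against sample age. TopSpin's serial processing will do, or Python with nmrglue.

1. Copy the raw folders and list each experiment's type, time since droplet formation, scans, receiver gain, temperature and pulse settings. On Bruker systems, acqus holds the timestamp and most parameters.
2. Process one good CP and one good INEPT as templates, starting with about 50 to 100 Hz and 10 to 20 Hz of line broadening respectively.
3. Apply these to each series, then overlay the spectra to check phase, baseline and referencing.
4. Integrate the aliphatic region and a few resolved peaks, using an empty region to estimate noise.
5. Divide by scan count and correct for gain changes and software scaling (NC_proc in TopSpin). Normalise to direct carbon spectra from the same session if you have them.
6. Plot CP and INEPT separately before taking their ratio. These track rigid and mobile material but aren't absolute fractions. INEPT can rise even after CP plateaus, probably because the remaining liquid protein tumbles faster. This may not hold for resilin, so check for narrowing lines and exclude proteolysis by gel.
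7. Fit each with the simplest curve that suits: an exponential for a steady approach to a plateau, or a sigmoid if there's a lag. Don't force INEPT to decay or CP to start at zero, since solid can form within hours. Report the half-time where there's a plateau.

Try the first, middle and last time points by hand before automating. Check any sudden step against the logbook, because retuning or water loss can masquerade as kinetics.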